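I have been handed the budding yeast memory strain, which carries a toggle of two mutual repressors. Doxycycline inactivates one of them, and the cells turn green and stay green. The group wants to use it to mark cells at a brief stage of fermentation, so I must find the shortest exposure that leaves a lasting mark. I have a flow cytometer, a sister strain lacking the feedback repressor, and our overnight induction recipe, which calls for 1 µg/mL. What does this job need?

Above all, I need to vary concentration and exposure time together. I will try 1, 2.5, 5 and 10 µg/mL for 15, 30 and 60 minutes each, plus overnight, and check that the higher doses leave growth intact.

A time course at 1 µg/mL would be less work, but all I know about that dose is that it works when it has all night. More drug probably disables the repressor sooner and more completely. In a bacterial toggle, five times the dose can turn hours into about half an hour. The evidence is narrow and the mechanism unconfirmed, so my own grid must tell me whether yeast gains anything. Merely doubling the dose could miss the threshold.

After each pulse I will wash twice and allow several doublings without drug. The sister strain gets identical treatment and should end up dark. If it glows, leftover doxycycline or lingering reporter could be passing for memory.

Then I will count the fraction of single cells that are on, drawing the gate from uninduced cells. A gate based on overnight cultures could exclude pulsed cells, which may be severalfold dimmer.

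I must ask the group what fraction they need marked, since switching may level off well short of all cells. At each dose I will take the shortest pulse that meets their target. I will extend the grid until extra drug stops helping or harms growth, then add time points around the boundary.

The mark could also fade, so I will follow it under real fermentation conditions, using a dose we can actually deliver there.

My report will give duration, concentration, switched fraction and time since washout together. If I only manage one dose, I will say that the answer applies to that dose and that higher ones may record much shorter pulses.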